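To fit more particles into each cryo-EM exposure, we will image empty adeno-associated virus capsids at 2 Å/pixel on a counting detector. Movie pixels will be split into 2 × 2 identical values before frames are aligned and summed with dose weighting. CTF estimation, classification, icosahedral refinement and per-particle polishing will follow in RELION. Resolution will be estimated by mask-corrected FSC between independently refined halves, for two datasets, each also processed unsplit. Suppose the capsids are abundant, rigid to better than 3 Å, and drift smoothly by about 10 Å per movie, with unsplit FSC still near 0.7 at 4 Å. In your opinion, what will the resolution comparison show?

I picture one capsid during the exposure. It stays rigid while sliding about 10 Å, or five physical pixels, so successive frames sample it at different positions relative to the pixel grid. Its detail finer than 4 Å still reaches the detector, attenuated and aliased. Other capsids land at further sub-pixel offsets and orientations.

Duplicating pixels adds nothing to any single frame, so could a gain be over-fitting? The finer grid lets frames and particles be combined at their proper offsets, where true high-frequency signal reinforces while aliased contributions average away. The unsplit grid simply cannot hold those frequencies. An FSC of 0.7 at 4 Å implies that alignment is already accurate to a fraction of a pixel. A false extension would need substantial noise shared between independent halves, and pixel-block artefacts, fixed to the detector, should not add coherently across differently oriented capsids.

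I also wonder whether the capsid is still intact when that detail is recorded. Radiation progressively erases its fine structure, but dose weighting favours the early frames, polishing follows the smooth drift, and abundant particles with sixtyfold symmetry compensate for the weaker detector response beyond Nyquist.

I expect both unsplit reconstructions to stop at the 4 Å Nyquist limit without their FSC reaching 0.143, and both split reconstructions to pass it with real signal, reaching roughly 3 to 3.5 Å. They should show correspondingly better side-chain density, while falling well short of the new nominal 2 Å limit.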